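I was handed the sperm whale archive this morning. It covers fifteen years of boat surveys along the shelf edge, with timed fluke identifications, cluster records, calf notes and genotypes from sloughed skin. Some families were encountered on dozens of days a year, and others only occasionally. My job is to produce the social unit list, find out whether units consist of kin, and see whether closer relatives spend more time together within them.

Fifteen years is long enough for units to change. The standard rule only adds links, so it could lump merging units or loosely attached matrilines, and searching for single bridging links would miss that. The yearly picture matters most.

First, I'll ignore genotypes and form provisional units from whales identified within two hours of each other in at least two years.

Within each unit, for every well-observed year, I'll calculate half-weight indices, 2x/(a+b). Here x counts days in the same coordinated surface cluster, within about 40 metres, and a and b count each whale's days identified. I'll divide these networks by eigenvector-based modularity, reading values above roughly 0.3 as likely subdivision. Assignments with absolute eigenvector values below 0.1 stay uncertain.

Then comes the deciding table of days the subsets spent together and apart each year. A sustained climb from separation to near-constant company means I keep the original units and record when they merged, because pooling could depress within-unit relatedness. Mere fluctuation means one unit with labelled modules. With no validated cutoff, I'll run the kinship tests both pooled and split.

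Next I'll test relatedness against shared membership by matrix permutation.

In units with every adult female genotyped, I'll also test relatedness against the "both identified" index: periods in the same cluster divided by periods when both were identified. Zero denominators become missing values. I'll drop pairs of mothers and their dependent calves, keep the calves' other pairs, and permute using both two-hour and daily periods. Units with a handful of whales will offer little power.

Finally, I'll compare modules with genetic mother-offspring clusters, since separate matrilines can strengthen a correlation. I'll repeat any between-unit test without merging pairs, as one pair could supply nearly the whole signal.

Evidence for these patterns is thin, and their frequency is unknown. For our rarely seen families, finding no subdivision won't demonstrate cohesion.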